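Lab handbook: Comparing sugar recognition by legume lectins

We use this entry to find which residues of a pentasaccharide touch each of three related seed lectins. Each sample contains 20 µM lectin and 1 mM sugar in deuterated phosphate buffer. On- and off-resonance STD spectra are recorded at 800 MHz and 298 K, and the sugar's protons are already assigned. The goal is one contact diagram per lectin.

At 800 MHz, binding exchange can broaden a contacting residue until its STD disappears, even at this 50-fold excess.

1. Record the sugar alone under identical conditions, because already broad lines prove nothing.
2. Overlay each lectin's unfiltered off-resonance spectrum and compare every signal, since relatives can behave differently.
3. If particular protons broaden severely, mark them as probably involved and read them qualitatively alongside the surviving STD. Omit that lectin's percentages, which would favor sharp residues.
4. Otherwise, normalize (I_off − I_on)/I_off to the strongest proton, since the signals are measurable.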